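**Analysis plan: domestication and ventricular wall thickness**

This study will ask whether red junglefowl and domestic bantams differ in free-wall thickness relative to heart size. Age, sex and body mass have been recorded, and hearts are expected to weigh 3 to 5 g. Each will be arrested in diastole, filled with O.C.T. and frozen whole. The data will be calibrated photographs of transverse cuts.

**Preparation.** Each ventricle will receive 50% of the stroke volume predicted by 0.175 × M^1.05 mL, where M is heart mass in grams. Fills will therefore run from 0.28 mL at 3 g to 0.47 mL at 5 g. We will avoid end-diastolic filling, which is roughly threefold greater, because even one stroke volume can tear the right wall during freezing, probably through expansion of the medium.

**Verification.** Because the 50% figure is provisional, spare hearts will be examined first for splits and escaped medium. Tearing will prompt a reduction, and collapse will prompt a search for leaks. One fraction will then apply to both groups.

**Measurement.** Hearts will be aligned on their long axes before freezing and cut in 500 micrometre steps. We will use the last two consecutive sections toward the apex that show the muscular right atrioventricular valve, averaging ten readings per free wall in each. Torn specimens will be excluded.

**Comparison.** Groups will be compared on thickness divided by 2 × √(A/π), with A the total section area. This index will serve as a comparative measure only.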